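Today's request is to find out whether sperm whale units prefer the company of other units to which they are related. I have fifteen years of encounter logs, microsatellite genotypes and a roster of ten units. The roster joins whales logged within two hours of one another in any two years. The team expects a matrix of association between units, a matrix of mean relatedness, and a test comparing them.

Both matrices depend on the roster, and its rule cannot forget a link. If two units slowly fused, they may now occupy one row, hiding the very relationship I am meant to study. Hunting for a single connecting whale would miss a fusion involving everyone.

I need each row's history. In years with repeated sightings, I will calculate pairwise half-weight indices, 2x/(a+b), from days sharing a cluster (x) and days each whale appeared (a and b). Annual eigenvector modularity above about 0.3 will flag candidate subsets. Then I can count how often they were together or apart in successive years. Subsets that start separate and end up consistently together get separate rows and a merger date. Subsets that just wax and wane, as matrilines within a unit may, keep one row and module labels.

Restoring a merging pair raises another issue, because one closely related, highly associated pair could carry nearly the whole correlation. I will run the matrix permutation with and without such pairs. Few mergers are documented and no criterion is validated, so I will also compare pooled and split rosters.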